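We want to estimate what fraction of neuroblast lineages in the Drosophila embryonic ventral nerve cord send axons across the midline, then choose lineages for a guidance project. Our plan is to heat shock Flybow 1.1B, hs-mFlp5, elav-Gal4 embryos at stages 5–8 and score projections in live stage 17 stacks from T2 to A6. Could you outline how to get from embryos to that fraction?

Add a separate cohort shocked at stage 11. Your early shock gives too few clones from NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4, so your fraction would largely leave out about a fifth of the lineages. These neuroblasts delaminate late. Recombination probably happens only after delamination, though the flipase might instead act in a delayed window that favors dividing cells. The plan is the same in either case.

1. Collect eggs for one hour for each cohort.
2. Counting from the end of collection, age the early group for 2.5 hours and the late group for 6 hours at 25°C.
3. Seal the plates and shock each group once, for 28 minutes in a 37°C water bath.
4. Keep the early group at 14.5°C for 16–18 hours, followed by 5.5 hours at 25°C. Give the late group 20 hours at 14.5°C and 2 hours at 25°C. These holding times work, although they aren't proven best.
5. Image live at stages 16–17. Orient yourself by the default GFP, and match cell body positions and projections to DiI reference lineages.
6. Allow for absent cells. With either shock, early neuroblasts' clones usually lack their first-born progeny, such as aCC and pCC in NB1-1 or the TB neuron in NB1-2. NB2-4 clones lack their motorneuron. A visible crossing axon counts, but a clone without one may simply be incomplete.
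7. Pool the cohorts and score each lineage once, since clone frequency depends on shock timing. Divide the number of crossing lineages by the number scored. List any unidentified lineage, which may include NB5-5, as unscored.

Before calling a lineage non-crossing, consult its complete DiI reference or label single neuroectodermal cells with DiI yourself. Then calculate the fraction and choose your candidates from both cohorts together.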